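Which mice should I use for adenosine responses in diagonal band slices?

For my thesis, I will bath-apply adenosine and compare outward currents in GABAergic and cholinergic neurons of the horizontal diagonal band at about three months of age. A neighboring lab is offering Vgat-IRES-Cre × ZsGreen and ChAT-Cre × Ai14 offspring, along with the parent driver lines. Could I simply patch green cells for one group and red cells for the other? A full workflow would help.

Take the parent Vgat-IRES-Cre line and label it with Cre-dependent AAV in adulthood. The ZsGreen cross can mark most cholinergic neurons in the horizontal diagonal band, so your green group would risk mixing the two responses you want to separate. Adult virus labels very few of those neurons. The evidence amounts to one reporter in a couple of basal forebrain regions, but yours is exactly that combination.

A cross records Cre activity from any age, while virus reports it only after injection, so temporary activity during development is the probable explanation. ChAT-Cre × Ai14 is usually about as specific as virus, and you can accept those animals.

1. Confirm your coordinates with a pilot injection.

2. At eight weeks, inject the Vgat mice unilaterally with 30 nl of Cre-dependent fluorophore AAV, serotype 10, at about 1 × 10^12 genomes/ml. Label any Vgat control group with a fluorophore-only virus too.

3. Inject Cre-negative littermates to look for leak. Dark tissue shows that the vector needs Cre, but it cannot tell you which cell types get labeled.

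4. Discard any ChAT cross mouse with obvious off-target fluorescence.

5. Results are not uniform from lab to lab, so stain your own animals at twelve weeks. Incubate 40 µm sections of the recording region overnight in goat anti-ChAT (AB144, 1:2,000).

6. Count how many fluorescent cells are ChAT-positive. Expect very few in the injected Vgat mice and roughly 90% or more in the ChAT cross. Should the cross fall short, move it to virus and restain.

7. Four weeks after injection, cut 250 µm coronal slices in ice-cold NMDG solution. Patch with 0.5% biocytin in the pipette, and compare adenosine currents in the virus-labeled Vgat cells with those in red cells from age-matched ChAT crosses.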